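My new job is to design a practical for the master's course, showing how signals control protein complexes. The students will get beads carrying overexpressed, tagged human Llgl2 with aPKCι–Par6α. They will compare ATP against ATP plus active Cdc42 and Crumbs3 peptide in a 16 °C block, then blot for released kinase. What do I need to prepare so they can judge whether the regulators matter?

Their bands will come from washed complexes, which I suspect lose bound ADP during isolation. Whatever the cause, ATP alone frees most of that kinase in minutes, so my class would decide the regulators do nothing.

I need to preload with 10 μM ADP and 10 mM MgCl₂. Then 100 μM ATP releases little by itself, while including 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 peptide gives complete release in about 15 minutes. I'll rehearse that contrast at 16 °C and hand out preloaded beads.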